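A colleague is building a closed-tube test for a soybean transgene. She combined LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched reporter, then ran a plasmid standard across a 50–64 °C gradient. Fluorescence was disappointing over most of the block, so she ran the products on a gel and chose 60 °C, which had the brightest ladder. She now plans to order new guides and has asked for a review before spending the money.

Hold the order, because the gradient was probably centred about 10 °C too high. An activated nuclease cuts many reporters, so detection needs less amplicon than a gel can show. Choosing the brightest ladder favours amplification at the expense of cleavage. Even 55 °C, which SfaTnpB tolerates alone, can leave the complete assay dark.

Rerun the full mix from 42 to 54 °C in 2 °C steps, with about 1,000 copies and matched no-template controls. Rank by fluorescence above the control.

Next, give the nuclease a fixed amount of heat-inactivated amplicon, alone and with primers, polymerase or both. If these suppress cleavage, try one-third of the primers and about 30% less polymerase and other LAMP reagents.

Repeat the cooler temperatures with template diluted to a few copies per microlitre, and keep whichever reliably detects the least with clean controls. Expect about 48 °C for 40 minutes, though that figure rests on few primer sets. Cooler reactions may misprime, so check transgenic and conventional soybean extracts against qPCR.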